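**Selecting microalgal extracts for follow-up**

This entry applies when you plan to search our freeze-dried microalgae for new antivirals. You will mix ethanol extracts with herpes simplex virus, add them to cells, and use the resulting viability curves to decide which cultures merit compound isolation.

Test pure pheophorbide A before selecting cultures. Traces of this chlorophyll derivative can explain whole leaf-extract hits against SARS-CoV-2, but labs report differing outcomes, so check it here.

1. Quantify it by HPLC at 650 nm to find the relevant concentrations.
2. Assay those under the extracts' lighting and fully shielded, because it is a photosensitizer. If it is inactive under routine handling, rank by protection.
3. Otherwise, try predicting protection from its curve at dose × pigment mass fraction. Dilute near saturation, which masks other actives.
4. Advance strong extracts that repeatedly surpass prediction, since they hold unexplained activity.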